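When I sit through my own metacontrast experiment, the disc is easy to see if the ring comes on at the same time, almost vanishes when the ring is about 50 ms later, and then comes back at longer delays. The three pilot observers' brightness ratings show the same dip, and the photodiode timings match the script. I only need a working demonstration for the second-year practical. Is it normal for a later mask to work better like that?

Yes, that's normal. You have the classic U-shaped metacontrast function, often called type B masking, in which the disc is least visible when the ring starts roughly 30 to 80 ms after it. A dip at 50 ms is just where you'd expect it, and with three observers agreeing and the photodiode confirming the timing, your demonstration is ready to use.

The usual explanation is that the disc's brightness and contours take time to be processed, and a slightly later ring arrives at the right moment to interfere. When they appear together they are seen as one pattern, and at long delays the disc is already established. Whether the interference comes from fast signals inhibiting slower ones or from disrupted feedback to early visual cortex is still debated, which makes a good discussion question.

For the practical, keep your current sizes, contrasts and durations, since a much stronger or longer ring can shift the greatest masking towards zero delay and remove the U. Use about eight onset delays from 0 to 200 ms, in whole frames and closer together around 50 ms, with 10 to 15 shuffled trials at each. Stay with brightness ratings, because students can often detect that something was there even when it looks very dim. Show the disc alone first to anchor the scale, and remind them to hold fixation.

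Run it once on a classroom machine in case the refresh rate differs, and plot the class average alongside individual curves, as the dip will vary a little between students.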